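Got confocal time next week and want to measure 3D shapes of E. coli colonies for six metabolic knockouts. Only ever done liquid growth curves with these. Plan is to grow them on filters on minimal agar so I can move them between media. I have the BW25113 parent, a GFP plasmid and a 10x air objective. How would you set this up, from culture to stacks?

I'd grow isolated colonies on black 0.2 µm polycarbonate filters and measure their surface profiles, since GFP fades deep inside. Cells can swim on filters even over hard agar, making colonies lopsided and variable. This may depend on stock and membrane, so pilot all seven strains this week. If outlines are irregular at 24 hours, delete fliC (flagellin) in all seven, even if that delays imaging.

- Transform all seven strains and maintain selection.
- Grow three independent cultures each, wash in M9 salts, and spread roughly 20 cells per filter.
- Start on M9 with 0.2% glucose and any required supplements, using equal agar volumes. Transfer after about 24 hours at 37°C, including same-medium controls.
- Image on agar without a coverslip at fixed times, checking objective clearance first.
- Use 488 nm excitation, one Airy unit and 3 µm steps, starting below the filter.

Extract radius, height and volume, using reflected light to locate the filter. Compare at matched volumes too, so slow growth doesn't masquerade as altered shape.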